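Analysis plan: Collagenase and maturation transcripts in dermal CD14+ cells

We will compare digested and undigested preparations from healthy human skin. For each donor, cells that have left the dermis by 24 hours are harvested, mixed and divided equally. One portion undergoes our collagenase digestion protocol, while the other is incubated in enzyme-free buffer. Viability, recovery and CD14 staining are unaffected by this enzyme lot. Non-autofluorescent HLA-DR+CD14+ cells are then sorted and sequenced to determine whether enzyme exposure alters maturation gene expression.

We will use the existing CD14 gate and a standard paired analysis.

A narrower gate would be needed if one arm were released from tissue and the other collected by migration. Tissue contains CD14+CD1c− macrophages that rarely emigrate, so their loss can pass for maturation, and CD14+CD1c+ cells must then be sorted on both sides. Support for that pattern is uneven across laboratories, and any extension to tissue digests should first check which subsets remain in cultured dermis.

Here the enzyme is applied to a portion of an already harvested suspension. Migration has selected both arms identically, and the treatment does not alter recovery or gating. That source of unequal composition is therefore absent.

We will filter out weakly expressed genes, normalize library sizes, and fit a negative binomial model with donor and treatment terms. We will report log2 fold changes with Benjamini–Hochberg adjusted P values, using a 5% false discovery rate. CD80, CD86 and CCR7 are the prespecified genes of interest. Differences will be interpreted as effects of the enzyme preparation on cells that have already migrated.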